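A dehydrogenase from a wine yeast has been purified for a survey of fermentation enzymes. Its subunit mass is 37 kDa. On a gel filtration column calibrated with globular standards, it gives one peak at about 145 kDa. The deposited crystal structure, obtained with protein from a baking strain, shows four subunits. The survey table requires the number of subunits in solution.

Enter four only provisionally. Elution depends on shape and dilution, so a compact or dissociating hexamer can appear where a tetramer should, matching the crystal by coincidence. First align the two strains' sequences, because one differing cysteine can change the assembly. Run SDS-PAGE with and without reductant to reveal disulfide-linked chains. Then measure mass independently of shape, preferably by both native mass spectrometry and mass photometry, at several concentrations. If chains are linked, repeat with DTT. Divide each species' mass by 37 kDa, and report it with the strain, concentration, buffer and redox state.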